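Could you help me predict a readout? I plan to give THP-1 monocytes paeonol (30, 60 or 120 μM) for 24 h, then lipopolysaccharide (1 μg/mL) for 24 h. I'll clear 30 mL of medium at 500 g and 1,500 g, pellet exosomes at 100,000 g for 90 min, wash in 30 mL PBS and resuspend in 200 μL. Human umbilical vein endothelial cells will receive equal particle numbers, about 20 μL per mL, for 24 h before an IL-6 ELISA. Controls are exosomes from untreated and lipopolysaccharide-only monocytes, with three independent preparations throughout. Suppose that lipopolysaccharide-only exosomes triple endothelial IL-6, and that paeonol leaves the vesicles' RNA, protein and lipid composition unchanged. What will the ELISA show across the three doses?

With vesicle composition unchanged and particle numbers matched, a dose response would have to come from something travelling alongside the vesicles. Pelleting and washing was developed to separate vesicles from soluble medium components, so it relies on your additives staying in the supernatant.

Paeonol should do so, being small and only moderately lipophilic. If roughly 100 μL remains after each spin, the wash, resuspension and final dosing dilute it about 30,000-fold, taking 120 μM to around 4 nM. The pellet's tiny membrane volume should retain little extra. Even a hundred times that estimate would be well below the tens of micromolar at which you expect it to act.

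Lipopolysaccharide fits the assumption less well, because it forms aggregates and binds vesicles. Some could survive the wash, and endothelial cells can respond to nanograms per millilitre, so it may contribute to the tripling. However, every stimulated culture receives the same amount. It would create a dose trend only if paeonol substantially changed endotoxin per particle, for example through a large change in vesicle yield. Nothing you describe suggests that, and your particle counts would flag it.

I would expect a flat result: IL-6 at about three times the untreated-exosome control at 30, 60 and 120 μM, indistinguishable from the lipopolysaccharide-only group. Any effect of paeonol on how many vesicles are released is normalised away by dosing equal particle numbers.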